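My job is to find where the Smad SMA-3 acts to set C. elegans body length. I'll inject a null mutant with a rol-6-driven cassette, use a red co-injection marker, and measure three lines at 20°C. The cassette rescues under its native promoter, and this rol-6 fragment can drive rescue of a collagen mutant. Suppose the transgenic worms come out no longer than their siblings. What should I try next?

I'd be trusting a promoter with one kind of protein because it works for another. Such a control establishes which cells it reaches, but two proteins in the same cell may be needed at different times. Collagen transcription rises and falls with the molts, which suits cuticle building and might leave a Smad scarce when growth calls for it. That explanation is untested, but rol-6 can fail to rescue sma-3 while working perfectly well in the hypodermis. If I simply moved on, I could cross off a tissue that contributes.

Injecting more DNA is unlikely to help. Instead I'll put the same cassette behind elt-3 and look for partial rescue, perhaps a fifth over sibling length, where the native promoter gives about half. Other labs' experience is mixed, so I'll check the ranking by measuring both hypodermal constructs in this one allele.

I'll also keep the rol-6 plasmid. I'll make several lines expressing sma-3 in the pharynx from myo-2 and marg-1, with and without it, and compare each with its non-transgenic siblings at 96 hours after egg laying and again near 120. A construct that does nothing alone can add substantial length in that combination. If mine does, the hypodermis stays on my list.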